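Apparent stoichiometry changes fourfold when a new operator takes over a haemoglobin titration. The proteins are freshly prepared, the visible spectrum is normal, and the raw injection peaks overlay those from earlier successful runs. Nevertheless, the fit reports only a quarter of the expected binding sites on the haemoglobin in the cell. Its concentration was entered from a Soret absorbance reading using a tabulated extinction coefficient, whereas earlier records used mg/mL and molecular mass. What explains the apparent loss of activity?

Most likely no activity has been lost, and the new operator has entered the concentration per haem while the earlier records were per tetramer. Tabulated Soret coefficients are usually per haem, about 125 mM⁻¹ cm⁻¹ at 415 nm for oxyhaemoglobin, whereas mg/mL divided by 64.5 kDa gives tetramers, each carrying four haems.

The fitted stoichiometry is the amount of titrant bound at saturation divided by the stated amount of protein in the cell, so entering four times the concentration gives a quarter of the sites. For example, 0.645 mg/mL is both 10 µM tetramer and 40 µM haem, and a partner binding twice per tetramer would fit as n = 2 or n = 0.5, respectively. The overlapping raw peaks support this, since a real loss of three quarters of the sites would bring saturation much earlier in the run.

To confirm it, check the basis of the coefficient, divide the entered concentration by four, and refit the existing data. The stoichiometry should return to its old value, with the affinity and enthalpy per mole of injectant essentially unchanged, and there is no need to repeat the titration. If the concentration was already converted to tetramer, check the dilution factor, cuvette path length and entered syringe concentration.

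For future runs, keep the Soret measurement, which avoids the salt and water errors of weighing, and use the coefficient for the right oxidation and ligand state. Write "µM haem" or "µM tetramer" on every tube and fit file, and put the coefficient and conversion in the protocol.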